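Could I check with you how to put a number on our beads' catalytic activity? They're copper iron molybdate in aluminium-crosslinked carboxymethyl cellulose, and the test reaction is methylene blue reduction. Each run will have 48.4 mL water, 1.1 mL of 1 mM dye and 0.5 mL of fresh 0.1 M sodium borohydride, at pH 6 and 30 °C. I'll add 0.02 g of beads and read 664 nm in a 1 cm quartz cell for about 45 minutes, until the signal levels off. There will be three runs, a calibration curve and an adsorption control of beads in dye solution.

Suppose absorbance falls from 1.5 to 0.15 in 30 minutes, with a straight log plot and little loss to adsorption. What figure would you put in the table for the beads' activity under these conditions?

The mixture works out at 22 µM dye and 1 mM borohydride, a roughly 45-fold excess, so a pseudo-first-order treatment is reasonable. A tenfold fall in 30 minutes gives ln(10)/30, or 0.077 per minute. Any constant calibration factor cancels in that ratio.

What doesn't cancel is bleaching by borohydride alone, since neither the standards nor the adsorption control contain it. How fast would that have to be? To supply half the rate, it would need to remove about 70% of the dye in 30 minutes without beads. Uncatalysed reduction at this dilution is generally slow, and dissolved oxygen reoxidises some of the product. If I allow a rough 5–10% loss, that contributes 0.002–0.004 per minute, or about 5% of the total at most. A bead-free run would document this, but I wouldn't expect it to move the figure much.

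The adsorption control may also differ in pH, because borohydride makes unbuffered water alkaline. Could the beads bind much more dye in the real run? Their carboxylates are already largely ionised at pH 6, so going from little uptake to most of a 90% loss seems unlikely. I would still note the final pH and call 6 the starting value. The straight log plot also suggests that borohydride decay isn't seriously limiting the rate over this interval.

I would enter an apparent pseudo-first-order rate constant of about 0.077 per minute (1.3 × 10⁻³ per second), corresponding to a half-life of 9 minutes and 90% decolourisation in 30 minutes. Alongside it I would state 0.4 g/L beads, 22 µM dye, 1 mM borohydride, 30 °C and initial pH 6, noting that it is uncorrected for the uncatalysed reaction until that is measured. If you want it normalised to bead loading, it is about 0.19 L per gram per minute.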